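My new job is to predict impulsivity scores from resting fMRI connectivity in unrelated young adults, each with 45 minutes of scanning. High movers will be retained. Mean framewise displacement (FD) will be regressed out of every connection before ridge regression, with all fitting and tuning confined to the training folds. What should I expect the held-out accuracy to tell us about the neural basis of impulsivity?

Leakage is the usual fear, but the participants are unrelated and nothing is fitted on test data.

What catches my attention is that we remove only the average level of something with a rich time course. Signals with equal means can be smooth or spiky, fast or slow. Whatever depends on those properties can survive the correction, and a predictor will use it if it tracks the target.

Impulsive people might make rare abrupt movements while others shift gradually. If that marks their connectivity, the model could learn it, and it would work on held-out people too. So I expect accuracy that could be partly motion, by an amount I can't forecast, and calling it neural would be premature.

Mean FD describes just part of head motion, since overall magnitude accounts for only about half the variance across motion features. I'll compute each trace's magnitude, distribution shape, wavelet frequency balance and Hurst persistence, and average across runs. Within the training folds, I'll standardize these, extract principal components and remove about five from connectivity. I'll add more until partial least squares with permutations no longer finds the features predicting the residuals. I'll also test impulsivity against the components and individual features. Since adjustment can remove real trait variance, a drop won't prove artefact, and I'll report accuracy both with mean FD alone and with the components.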